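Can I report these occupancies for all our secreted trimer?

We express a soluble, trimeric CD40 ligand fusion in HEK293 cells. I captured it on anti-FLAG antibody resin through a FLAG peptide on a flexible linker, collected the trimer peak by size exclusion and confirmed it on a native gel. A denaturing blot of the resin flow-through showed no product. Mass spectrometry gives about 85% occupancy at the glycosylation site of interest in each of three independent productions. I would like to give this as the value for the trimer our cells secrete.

Yes, you can. Antibody purification becomes a concern when binding depends on the protein's conformation or glycans. Such an antibody can pick out a subpopulation and overstate occupancy by 20 percentage points or more, even at sites remote from its epitope. In that case you would need to measure material obtained by tag capture and size exclusion.

Your antibody, however, recognizes a short linear peptide on a flexible linker. It requires neither a folded ligand nor a glycan, so your purification already is tag capture. The empty flow-through supports this, as no appreciable population was left behind. Size exclusion then removed any monomers and dimers that the tag brought along. There is no reason to add a second purification route.

Calculate occupancy as usual, dividing the glycosylated peptide signal by the sum of the glycosylated and unglycosylated signals. Give the mean and spread of your three productions, and label the result as secreted trimer purified by FLAG capture and size exclusion. The figure does not cover protein degraded before secretion, and trimeric size alone does not demonstrate native folding.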